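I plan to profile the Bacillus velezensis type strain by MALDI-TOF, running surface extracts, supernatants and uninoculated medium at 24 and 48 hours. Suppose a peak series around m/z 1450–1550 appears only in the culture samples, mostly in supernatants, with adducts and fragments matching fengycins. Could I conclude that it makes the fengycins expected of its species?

The usual worry is peptides from the broth, but your uninoculated medium disposes of that. A subtler issue is treating a collection stock as typical, since stocks can have unexpected properties. Hamster cells assumed to be blank for human EGFR targeting, for instance, probably respond weakly through their own receptor.

In Bacillus, trouble arises when a product is inferred from species or genes alone. The B. pumilus type strain lacks pumilacidin despite its cluster, even on the cells, where that compound belongs. Your type strain, however, is a documented producer of all three major lipopeptide families, and your assignment would rest on its own chemistry.

So yes. Fengycins are often stronger in supernatants, where you may also see bacillibactin at 883.4. Annotate the series as fengycins, recording the strain, fraction and growth conditions as usual.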